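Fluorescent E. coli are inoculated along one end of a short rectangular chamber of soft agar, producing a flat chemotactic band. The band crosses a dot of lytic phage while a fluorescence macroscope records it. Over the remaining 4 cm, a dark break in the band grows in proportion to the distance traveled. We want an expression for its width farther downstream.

Cells drift up gradients of attractant a, which they consume. Killing stops consumption, so a stays higher inside the break, giving each flank an inward speed u. If infection erodes each flank at speed k, width obeys roughly dw/dt = 2(k − u).

Early linear widening shows only that k initially exceeds u. As the gradient bends, u can overtake k, shrinking the break to a narrow, steadily traveling infection.

Therefore, measure w over about 20 cm, or compute it with staged latency and distinct nutrient and attractant. Exponential latency or one shared field can miss the reversal.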